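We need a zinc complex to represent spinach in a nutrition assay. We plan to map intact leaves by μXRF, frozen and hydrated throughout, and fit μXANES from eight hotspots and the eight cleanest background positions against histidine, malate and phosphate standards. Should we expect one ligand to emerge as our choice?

Drying might alter the zinc's coordination, but your leaves stay frozen and hydrated.

More important is that both groups depend on good signal. When checks rest on a common foundation, its flaws survive them all. Different tree-building methods, for instance, can put a bacterium in the same wrong genus because all use one faulty sequence alignment.

Your two groups are those methods, and selection for signal is the alignment. Expect similar, largely histidine-like spectra, which could lead you to the wrong complex. Bulk spinach tends to look malate-like, although evidence is limited and grinding may contribute.

Your cleanest background positions are probably moderately enriched, so their agreement with hotspots doesn't describe the dilute zinc. Compare the hotspots with bulk XANES of matched frozen leaves, using identical standards and calibration. Choose your complex from the bulk fit, remembering that a malate component can also represent citrate or hydrated zinc.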